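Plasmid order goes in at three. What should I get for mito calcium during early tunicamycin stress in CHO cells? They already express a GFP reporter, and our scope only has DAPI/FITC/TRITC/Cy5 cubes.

Order CMV-mito-R-GECO1 from Addgene. It works with your TRITC cube, separates well from GFP, and has a Kd of about 0.5 µM or below, which suits the modest matrix rises you'd expect early in ER stress. Add mito-mCherry if you don't have it, as a calcium-insensitive control for changes in shape and focus in parallel dishes.

Its main weaknesses are pH sensitivity and temporary brightening under blue light, which can look like calcium. Take the red image first and capture GFP sparingly, ideally only at the start and end. If you need frequent GFP images, a matrix-targeted RCaMP such as jRCaMP1b is better because it avoids that photoactivation. Low-affinity mito-LAR-GECO1.2 is only worth adding if you also want to follow later overload.

Transfect about 0.5 to 1 µg per 35 mm glass-bottom dish and image 24 to 48 hours later at 37 °C in phenol red-free medium. Choose moderately bright cells with tubular mitochondria and dark nuclei. Record ten minutes of baseline, add tunicamycin at 2 to 5 µg/mL, and image every one to two minutes for up to four hours, with a matched DMSO dish. Check bleed-through once using cells expressing only GFP.

Tunicamycin acts gradually, so don't expect an immediate spike, and slow changes are hard to distinguish from drift with a single-wavelength sensor. I'd therefore also challenge separate dishes with 100 µM ATP after 0, 1, 2 and 4 hours, imaging at one or two frames per second. CHO cells have endogenous P2Y receptors, and this gives a quick test of ER-to-mitochondria transfer against a fresh baseline. A sensor can report that burst yet miss the much smaller rise from a slow ER leak, so a flat tunicamycin trace doesn't exclude one. Finish with 5 µM ionomycin in 2 mM calcium to confirm that the sensor had headroom. If a slow rise becomes your main result, check matrix pH in parallel with mitochondrially targeted pHRed or a similar red sensor your filters can handle.

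Addgene plasmids usually arrive as bacterial stabs, so allow about three extra days for streaking and a transfection-grade prep.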